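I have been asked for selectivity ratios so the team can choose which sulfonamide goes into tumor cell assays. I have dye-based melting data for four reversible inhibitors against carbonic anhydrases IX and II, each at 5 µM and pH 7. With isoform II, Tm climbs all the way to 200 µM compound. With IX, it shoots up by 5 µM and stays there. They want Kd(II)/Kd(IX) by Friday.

First I must anchor each IX fit, forcing the ligand-depletion model through the ligand-free Tm and the first saturated point. Picomolar binders can plateau at 1:1, possibly because they dissociate too slowly. Equilibrium theory expects a continued rise, so fitting that plateau could inflate Kd(IX), and understate selectivity, tenfold or more. The rising II curves get ordinary fits.

Anchoring has little validation, so I'll repeat IX at pH 5, where binding weakens, and correct both results for sulfonamide and zinc-water protonation. Unless those intrinsic constants agree within about twofold, my ratios remain unconfirmed.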